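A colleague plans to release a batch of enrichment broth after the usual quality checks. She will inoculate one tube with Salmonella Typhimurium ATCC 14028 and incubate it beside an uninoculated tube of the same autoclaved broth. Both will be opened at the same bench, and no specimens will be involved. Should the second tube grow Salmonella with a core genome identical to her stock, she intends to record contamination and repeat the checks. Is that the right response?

Salmonella isolates from patients, livestock and the environment often match laboratory stocks of ATCC 14028 across the core genome, meaning the genes shared among strains, even when there is no known laboratory link. For a real specimen, such a match cannot by itself show that the bench was responsible. It calls for handling records, an exposure history and an independent culture, because the organism could have arrived in the specimen.

Her second tube, however, receives no specimen. It holds only autoclaved broth, so there is no patient, animal or field sample whose true positive she could wrongly dismiss. A control strain growing in an uninoculated blank is contamination, wherever else that strain lives.

Her proposed response is correct. If the tube grows the control, she should record the failure, hold the broth and review how the tubes, loops and pipettes were handled. She should then disinfect the work area and repeat the checks with fresh materials, releasing the batch once it passes.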